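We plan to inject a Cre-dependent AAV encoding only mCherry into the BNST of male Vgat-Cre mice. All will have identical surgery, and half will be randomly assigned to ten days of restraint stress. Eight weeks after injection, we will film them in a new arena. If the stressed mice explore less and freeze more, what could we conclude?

Most people would ask about surgical damage, but both groups share the operation, so it cannot by itself explain a difference.

Your design does resemble a risky one, with a virus in inhibitory neurons, a long wait and stillness as the readout. When BNST GABAergic neurons are killed, mice can become epileptic within one to two months, probably because an excitable target loses its inhibition. Seizures and their aftermath can then pass for freezing.

That requires losing the neurons, and your virus merely labels them. Score the videos blind, compare the groups with the mouse as the unit, and check general locomotion as usual. If that is comparable, you can conclude that restraint increased anxiety-like behavior in this test.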